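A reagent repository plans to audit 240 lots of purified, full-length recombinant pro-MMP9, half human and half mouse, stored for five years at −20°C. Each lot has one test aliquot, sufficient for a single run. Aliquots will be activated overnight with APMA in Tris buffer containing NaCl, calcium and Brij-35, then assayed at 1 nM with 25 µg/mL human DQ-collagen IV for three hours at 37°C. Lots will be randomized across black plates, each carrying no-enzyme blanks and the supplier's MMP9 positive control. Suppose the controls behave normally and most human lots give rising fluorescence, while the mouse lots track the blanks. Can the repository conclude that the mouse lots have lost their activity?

I need to know whether a healthy mouse lot would have given a signal under these conditions. Randomization makes plate or position effects an implausible explanation for a split by species. The blanks and positive control show that the substrate and reader work, and the active human lots show that the APMA and buffer can support activation and catalysis. Five years at −20°C could certainly damage a protease, and one species' preparations might be less stable than the other's.

However, none of that establishes how intact mouse enzyme behaves here. The supplier's control is not stated to be mouse, and I would guess it is human. Failure that follows species across 120 lots is just what I would also expect from an assay that suits only one orthologue.

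The substrate is my main concern. MMP9 cleaves gelatin readily, but its activity on collagen IV is much weaker and depends on how native the preparation is. Recognition also involves domains outside the catalytic site, so I cannot assume that the mouse and human proteins handle labelled human collagen IV equally well. At 1 nM for three hours, a slower but healthy enzyme could stay near the blank. Activation is another possible difference: as I recall, mouse pro-MMP9 is usually given a much shorter APMA treatment than human, and overnight incubation might allow autolysis. I do not know that either effect occurs here, but the controls exclude neither, and with one aliquot per lot there would be no retest.

The repository therefore could not conclude that the mouse lots are inactive, and would risk discarding good stock. Before any audit aliquot is thawed, I would run fresh, known-active mouse pro-MMP9 through this exact protocol, alongside DQ-gelatin and a shorter activation. I would then audit under conditions that give a strong mouse signal, with that mouse reference on every plate.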